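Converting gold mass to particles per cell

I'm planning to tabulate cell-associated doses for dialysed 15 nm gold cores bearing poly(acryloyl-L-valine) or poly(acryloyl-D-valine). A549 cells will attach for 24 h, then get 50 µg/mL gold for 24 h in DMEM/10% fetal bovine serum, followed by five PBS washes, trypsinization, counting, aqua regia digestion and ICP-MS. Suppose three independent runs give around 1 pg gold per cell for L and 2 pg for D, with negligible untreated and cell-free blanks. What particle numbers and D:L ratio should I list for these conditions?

A 15 nm gold sphere has a volume of about 1.77 × 10⁻¹⁸ cm³ and, at 19.3 g/cm³, weighs 3.4 × 10⁻⁵ pg, so each picogram represents roughly 29,000 particles.

Serum proteins might coat the L and D surfaces differently and contribute to the gap. That would matter for a claim that cells recognise chirality directly, but your table reports how much gold ends up with the cells in this medium. Adsorbed protein changes neither the gold mass per core nor the conversion.

List approximately 2.9 × 10⁴ cell-associated particles per cell for L and 5.9 × 10⁴ for D, with a D:L ratio of about 2:1 after 24 hours in 10% serum.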